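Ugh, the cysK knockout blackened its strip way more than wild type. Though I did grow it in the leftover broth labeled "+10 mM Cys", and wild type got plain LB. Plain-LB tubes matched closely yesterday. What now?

The extra cysteine is very likely the explanation. Bacteria such as E. coli readily break cysteine down to H₂S, and 10 mM can blacken a strip with wild type too. Since the strains matched in plain LB yesterday, you have no evidence yet of a knockout effect. Log today's result as a medium mismatch and rerun it.

Grow both strains in plain LB and in LB with 10 mM cysteine, using three separate colonies per strain and an uninoculated tube of each medium. Use one batch of LB and add freshly made, neutralized, filter-sterilized cysteine, because it oxidizes to cystine in storage and the leftover bottle is no longer a known concentration. Start everything from plain LB precultures at an OD600 of about 0.05, with matching volumes, caps, shaking and strip heights. Photograph the strips at about 2, 4 and 6 hours and again the next morning, since two fully black strips can hide a large difference. Record OD as well, because that much cysteine can slow growth.

If both strains darken equally with cysteine, it was just the medium, and you can move on. If the knockout is consistently darker at similar density in the same broth, you may have a real cysteine-dependent phenotype, which is plausible because CysK consumes sulfide to make cysteine. In that case, verify the deletion by PCR and check that cysK on a plasmid reverses the effect, using an empty vector control. If the uninoculated strip darkens, the medium is contaminated or releasing sulfide itself, so remake it.

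Should everything go black by the first reading, drop to 1 or 2 mM cysteine. For differences too small to call by eye, trap the gas in zinc acetate and measure it with methylene blue. If you only care about behavior in plain LB, yesterday's comparison already gives you your answer, and one repeat with both strains in that medium is enough.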